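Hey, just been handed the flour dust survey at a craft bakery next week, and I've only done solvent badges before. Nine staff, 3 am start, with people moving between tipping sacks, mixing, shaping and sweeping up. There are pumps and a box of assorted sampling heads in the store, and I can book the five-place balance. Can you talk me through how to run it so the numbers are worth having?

Measure personal inhalable dust over the full shift on all nine staff, ideally on two or three days including a busy one. Pick out the IOM heads and run them at 2.0 L/min with 25 mm glass fibre filters, following HSE's MDHS14. Conical inhalable heads at 3.5 L/min are a good substitute, but cyclones miss the coarse flour that matters. Seven-hole heads can also read low on coarse dust, so leave those in the box.

Condition the loaded cassettes overnight in the balance room before both weighings. Weigh cassette and filter together, since dust on the walls counts, and use gloves and an antistatic device. Choose stainless steel cassettes if you can, because plastic takes up moisture. Include at least three field blanks daily, handled identically but with no air drawn.

Charge the pumps, leak test and set flows the afternoon before, then arrive by 2.30 with spares. Clip each head near the collarbone, facing outwards and outside the apron. Check flow through the head before, during and after sampling, and flag changes above 5%. Keep going through the sweeping, often the dustiest job, and use a second pump for 15-minute samples of that and tipping.

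Log times, tasks, flour quantities, extraction and masks, so you can explain high results. Note any enzyme improvers too, as these sensitise at levels weighing won't reveal. Watch for floury hands touching inlets, swap heavily loaded cassettes, and carry them back capped and upright.

Divide the blank-corrected mass by the air volume, so 2 mg over eight hours (0.96 m³) gives 2.1 mg/m³. For the eight-hour average, multiply the shift concentration by hours worked and divide by eight. The British limits are 10 mg/m³ over eight hours and 30 over 15 minutes, but flour causes asthma, so exposure must be as low as reasonably practicable, and under 2 is usually achievable.

Rehearse the weighing on a few blanks this week. If they repeat within about 0.05 mg, you're ready for the full-shift samples.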